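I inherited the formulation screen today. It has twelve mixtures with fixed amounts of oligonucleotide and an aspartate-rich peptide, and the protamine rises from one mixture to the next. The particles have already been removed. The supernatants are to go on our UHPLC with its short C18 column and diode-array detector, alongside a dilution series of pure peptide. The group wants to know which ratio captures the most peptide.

Leftover protamine will vary, and my standards have none. Where it is scarce, acidic peptide can stay behind and join the following injection, distorting both calibration and ranking. More acetonitrile may not cure that.

I'll give every standard and supernatant the same 75 µg/mL of added protamine, using 10 µL of 1.5 mg/mL per 190 µL, and check for cloudiness and coelution. That dose has only been shown to work on one setup. I'll therefore inject the top standard with and without it, each followed by a protamine-only blank, and raise it if carry-over persists.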